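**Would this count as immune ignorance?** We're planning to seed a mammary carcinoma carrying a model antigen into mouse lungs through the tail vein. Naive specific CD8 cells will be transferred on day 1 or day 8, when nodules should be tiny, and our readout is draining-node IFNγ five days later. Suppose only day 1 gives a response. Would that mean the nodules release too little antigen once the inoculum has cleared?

**Best answer.** You're inferring that a signal never arrived from the absence of its final product. Wherever several steps separate the two, a block further along gives the same result.

Your T cells must recognise antigen, divide and differentiate. IFNγ alone can't locate the failure, so you might call cells ignorant when they have already responded.

That can happen with melanoma in the lung. Small established nodules activate naive CD8 cells in tumor-free nodes without producing many IFNγ-positive cells, whether or not the tumor progresses. Day 1 stands out probably because of the injection itself. Other labs' findings are mixed, and your carcinoma needs its own test.

Add mice harvested 24 hours after each transfer, and compare CD69 with that in unchallenged recipients. At five days, check division by dye dilution, and stain IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude another fate. Normal CD69 and division without these cytokines or IFNγ would suggest incomplete differentiation. Claim ignorance only if CD69 stays at baseline too.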